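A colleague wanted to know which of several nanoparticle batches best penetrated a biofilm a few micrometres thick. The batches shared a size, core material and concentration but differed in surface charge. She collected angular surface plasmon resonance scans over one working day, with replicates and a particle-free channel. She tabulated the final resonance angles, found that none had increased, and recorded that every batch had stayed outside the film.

Her conclusion is premature, because a loosening film can depress the angle for a whole working day and conceal arriving particles. She should return to the unscaled scans and fit R, the reflectivity at the plasmon minimum, which rises when particles scatter or absorb near the gold. After calculating R(t) − R(injection) and subtracting the particle-free change, she should favour the batch with the fastest, largest sustained gain beyond replicate noise. The evidence for this ranking is narrow, and restructuring can mimic uptake, so she should verify particle depth by confocal microscopy.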